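A gene editor would naturally assume that a glowing cell is a corrected cell. Yet a fluorescent reporter with its own promoter can shine while the inserted gene beside it yields almost no protein, possibly because one promoter suppresses the other. An easy sign can survive the failure of a harder job.

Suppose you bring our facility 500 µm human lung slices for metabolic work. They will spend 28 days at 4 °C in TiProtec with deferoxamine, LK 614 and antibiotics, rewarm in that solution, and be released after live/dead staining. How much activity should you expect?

Your release test also asks less of a cell than your experiment will, so it can overstate success. The stain is your reporter, and metabolism your protein. Expect about 60% viability but only a tenth of fresh activity.

The size of that gap is a particular finding, from few donors and of unproven cause. The two iron chelators make little difference at day 14, but lower activity about twofold at day 21 and fivefold at day 28, when staining looks the same with or without them.

We advise omitting both, which should leave about half of fresh activity. Before committing your tissue, store punches from the same donors both ways for 28 days. Rewarm for three hours at 37 °C, then choose by Alamar Blue activity relative to each donor's fresh baseline.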